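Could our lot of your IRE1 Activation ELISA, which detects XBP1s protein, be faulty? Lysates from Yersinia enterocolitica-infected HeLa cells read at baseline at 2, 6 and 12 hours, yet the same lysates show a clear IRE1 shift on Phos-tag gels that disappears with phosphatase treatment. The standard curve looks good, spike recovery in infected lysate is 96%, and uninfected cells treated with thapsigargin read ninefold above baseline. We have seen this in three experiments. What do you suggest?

A faulty lot is very unlikely. Your standard curve and ninefold thapsigargin response show that the kit detects XBP1s, and 96% recovery argues against interference from infected lysate. Most likely, IRE1 is phosphorylated in these cells but XBP1s protein is not accumulating. The ELISA reads the end of that pathway, which also requires splicing, translation and survival of the protein. A baseline reading does not show that IRE1 is off, since phosphorylated IRE1 can signal to JNK without splicing.

There are two main explanations. Phosphorylation may be occurring without splicing, either because the RNase is inactive (a Phos-tag shift does not tell you which sites are modified) or because infection depletes RTCB, the ligase that rejoins the cut transcript. RTCB loss is not consistent across systems, so it needs checking with Yersinia. Alternatively, XBP1 mRNA is spliced, but infection suppresses its translation or speeds the loss of this short-lived protein.

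The quickest way to distinguish them is RT-PCR across the 26-base XBP1 intron at your three time points, resolved on 3% agarose. Compare uninfected and infected cells, each with and without thapsigargin at your usual dose for the last two to four hours, and run the ELISA on parallel wells. Collect detached cells too and match total protein, because Yersinia causes rounding and detachment. Also blot your existing lysates for RTCB and phospho/total JNK. Use IRE1 knockdown to test whether any JNK rise depends on it, bearing in mind that YopP can suppress JNK.

If infection alone gives no splicing and thapsigargin still raises both readouts in infected cells, the phosphorylation is simply not driving XBP1 splicing. If infection also blunts splicing induced by thapsigargin, that suggests the bacteria inhibit the pathway, possibly at ligation if RTCB has fallen. If spliced mRNA appears without protein, test translation with a ten-minute puromycin pulse and a phospho-eIF2α blot. Test degradation with 10 µM MG132 for the last two hours, including an uninfected control because MG132 itself affects XBP1s. Should you find a block, a strain lacking the pYV virulence plasmid will help show whether Yop delivery is responsible.

For now, I would report IRE1 phosphorylation without a detectable rise in XBP1s protein. A replacement kit is unlikely to change that, though a clear XBP1s increase by western blot in those same lysates would be worth sending to technical support with the lot number.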